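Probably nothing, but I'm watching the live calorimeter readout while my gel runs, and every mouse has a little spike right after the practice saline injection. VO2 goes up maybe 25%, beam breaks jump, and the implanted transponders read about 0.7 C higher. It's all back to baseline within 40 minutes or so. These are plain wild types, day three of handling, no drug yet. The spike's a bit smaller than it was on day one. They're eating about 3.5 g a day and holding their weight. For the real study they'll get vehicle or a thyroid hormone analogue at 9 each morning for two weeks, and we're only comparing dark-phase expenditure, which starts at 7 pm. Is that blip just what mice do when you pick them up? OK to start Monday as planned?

Yes, that's just what mice do when you pick them up and inject them, and you're fine to start Monday. A brief rise in activity, VO2 and temperature of that size is the ordinary handling response. Yours resolves quickly and is already shrinking, and steady weights on 3.5 g of food a day say the mice are coping well. It will probably never disappear entirely.

It won't trouble your comparison, because it's over more than nine hours before the dark phase starts, and the vehicle group gets the same handling. Thyroid hormone effects on expenditure are largely transcriptional and build over days, so morning dosing suits a night readout.

Keep the practice injections going until Monday if you can, ideally with the same handler and the real vehicle, and save the last two or three nights as each mouse's baseline. During the study, alternate vehicle and drug animals in the dosing order, and do weighing and refills in the same visit so they're only disturbed once. If the analogue shifts body weight, analyse expenditure by ANCOVA with mass as a covariate, since dividing by weight can distort the difference.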